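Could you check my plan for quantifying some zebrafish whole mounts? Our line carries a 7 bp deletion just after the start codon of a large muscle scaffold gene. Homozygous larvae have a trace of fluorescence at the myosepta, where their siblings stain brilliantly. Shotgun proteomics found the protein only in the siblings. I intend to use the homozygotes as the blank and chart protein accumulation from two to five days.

Use an independent null as your blank, and treat the myoseptal trace as possible protein until you have one. Ribosomes can probably start at an in-frame ATG beyond your deletion, even with many out-of-frame ATGs in between. Up to roughly a tenth of normal protein may remain, which shotgun proteomics can miss entirely. Subtracting it would lower every point on your curve. That figure rests on one mammalian protein, so measure it in your fish.

1. Delete the whole gene, check the locus for rearrangements, and confirm by qRT-PCR that the transcript is gone.
2. Stain age-matched wild-type, frameshift and deletion larvae together. This comparison decides the matter.
3. Overexpose the myosepta. Signal present in frameshift larvae but absent from deletion larvae indicates residual protein.
4. Using mean intensities from unsaturated images, calculate the fraction remaining as (frameshift − deletion)/(wild type − deletion).

If the two edited lines match across clutches, your original blank is justified. Meanwhile, subtract only a no-primary control and describe the line as having strongly reduced expression.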